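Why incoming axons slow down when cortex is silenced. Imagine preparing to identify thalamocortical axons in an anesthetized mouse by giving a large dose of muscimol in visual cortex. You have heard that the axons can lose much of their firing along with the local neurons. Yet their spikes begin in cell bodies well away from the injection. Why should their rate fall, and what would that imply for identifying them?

The cause is unsettled. Possibilities include lost corticothalamic feedback, activation of presynaptic GABA-A receptors and drug reaching the thalamus. The average fall is about 80%, although laboratories' results differ and you should measure it yourself.

Whatever the mechanism, demanding unchanged firing excludes genuine axons. They retain some activity because their spikes originate in the thalamus, whereas local neurons nearly stop. Therefore, regard a unit with a slow, spatially broad second peak and persistent firing among quiet neighbors as a putative axon. Confirm it by silencing the thalamus during continued cortical suppression.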